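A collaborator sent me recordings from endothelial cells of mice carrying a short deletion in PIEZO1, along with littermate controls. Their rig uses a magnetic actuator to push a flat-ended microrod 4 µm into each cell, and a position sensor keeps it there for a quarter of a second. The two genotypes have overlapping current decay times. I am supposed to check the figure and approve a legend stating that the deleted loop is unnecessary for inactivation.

The feedback on this rig controls position, and that leaves force free to fall. A relaxing cell can shed more than half the load within roughly a tenth of a second. Both genotypes might therefore be closing through deactivation, even if the mutant hardly inactivates. I cannot approve that legend.

I will ask for cell-attached pressure clamp on both genotypes, at −60 mV in high potassium. We need 500 ms steps, rising by 5 mmHg to about −80 mmHg, with a one-second +5 mmHg prepulse and full recovery. From the response curves I will pick three nearly saturating steps and average their peak-to-end ratios.

To separate inactivation from patch adaptation, I also want a −60 mmHg test given at rest and directly after half a second at −20 mmHg. If the mutant retains more of its response, its inactivation is probably impaired.

The relaxation explanation is inferred and reports conflict, so I will check whether rod and suction agree in these cells. Meanwhile, the legend can say that rod-evoked decay was not detectably altered, leaving the loop's role open.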